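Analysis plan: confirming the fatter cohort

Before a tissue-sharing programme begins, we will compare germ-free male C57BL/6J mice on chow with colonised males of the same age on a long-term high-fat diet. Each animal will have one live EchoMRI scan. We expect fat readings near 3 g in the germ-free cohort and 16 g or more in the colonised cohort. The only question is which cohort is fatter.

A hasty report would treat the scanned gap as exact. Germ-free fat readings shrink variably, by up to half, following death and caecum removal, so close comparisons call for blindly dissected depot weights.

Here, however, only the direction matters, and the expected gap exceeds 10 g. An entire germ-free caecum weighs about 3 g, far too little to account for that, and lowering the germ-free readings would only widen the gap. We will therefore compare the live scans with Welch's t-test and identify the fatter cohort from them, without dissection.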